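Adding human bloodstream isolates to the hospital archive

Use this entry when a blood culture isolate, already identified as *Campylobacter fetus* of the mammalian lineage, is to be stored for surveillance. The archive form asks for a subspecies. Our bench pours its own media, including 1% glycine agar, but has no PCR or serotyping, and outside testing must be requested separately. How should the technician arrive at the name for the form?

A quick entry of "subsp. *fetus*" after growth on 1% glycine could put a *venerealis* strain into the archive under the wrong name. Among mammalian isolates, *venerealis*, including biovar intermedius, can grow at that concentration. Support for this is limited and gives no dependable rate, so check how known strains behave on our agar.

1. Request several genotyped strains of both subspecies. Give priority to intermedius, because it is the type most often mislabeled as *fetus*.
2. Pour our usual base with 0, 1.0, 1.1, 1.2 and 1.5% glycine. Another laboratory's boundary may not hold on our medium.
3. Inoculate controls and patient isolates in duplicate from suspensions of equal density, and incubate them together. Unequal inocula may shift the apparent limits.
4. Code the plates before reading, so that expectations cannot influence the score. Confirm good growth without glycine, then record the highest concentration supporting growth.
5. Begin with the rule that *fetus* must grow above 1.1%. It is a practical starting point with no demonstrated superiority, and it can misplace either *fetus* or intermedius.
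6. Fix the working cutoff from the controls, since everything else depends on their separating. When *venerealis* grows at 1% but stops short of *fetus*, use that gap. When only *fetus* grows at 1%, retain 1%.
7. For presumptive *venerealis*, test H2S production from cysteine and selenite reduction. Classical strains are negative in both, and intermedius is nearly always positive. So is *fetus*, which is why these tests cannot check the subspecies.
8. Refer consequential calls, such as those used in tracing a source, for genetic confirmation, as veterinary laboratories should for bovine reproductive isolates. A few controls can miss tolerant strains.
9. If controls separate and duplicates agree, enter the name as presumptive. Otherwise, enter "undetermined" and request genetic typing.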